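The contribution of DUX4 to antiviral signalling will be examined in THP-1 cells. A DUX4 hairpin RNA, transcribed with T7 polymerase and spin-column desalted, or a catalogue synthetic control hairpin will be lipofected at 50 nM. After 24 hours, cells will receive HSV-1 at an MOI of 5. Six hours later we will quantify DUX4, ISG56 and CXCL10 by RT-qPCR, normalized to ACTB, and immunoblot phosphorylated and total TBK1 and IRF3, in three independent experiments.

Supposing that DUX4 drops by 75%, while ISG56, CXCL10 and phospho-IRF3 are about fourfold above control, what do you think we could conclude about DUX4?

I notice that the two hairpins differ in how they are made. T7 polymerase leaves a 5′ triphosphate, and a triphosphate on a base-paired end is just what RIG-I recognizes. T7 can also generate longer double-stranded by-products, and desalting removes neither feature. The chemically synthesized control will ordinarily have no triphosphate, so only the DUX4 arm receives a likely RIG-I agonist.

Could that account for a fourfold difference? I think it easily could. THP-1 cells respond strongly to lipofected triphosphate RNA, and 50 nM is an ample dose. RIG-I signals through MAVS to TBK1 and IRF3, inducing ISG56 and CXCL10, which are precisely the readouts here. Those cells would also have 24 hours of interferon priming before meeting HSV-1. Even the DUX4 decrease is ambiguous, because HSV-1 can induce DUX4, and primed cells that restrict infection might simply induce less of it.

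I also consider silencing of unintended transcripts through seed matches. That is possible, but it would require hitting a suitable negative regulator by chance, whereas RNA sensing follows directly from the preparation. I rank it much lower.

So I couldn't conclude that DUX4 restrains antiviral signalling. The likeliest reading is that the T7 product stimulated the cells itself, leaving any real DUX4 contribution unresolved. I would expect raised ISG56 and CXCL10 in uninfected cells given that hairpin, and a similar rise with a scrambled T7 hairpin, so I would check those first. Then I would repeat with two independent synthetic DUX4 siRNAs and a matched control, or with phosphatase-treated, gel-purified hairpins in both arms, measuring viral transcripts alongside. An increase that survives this and is reversed by knockdown-resistant DUX4 would support the claim.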